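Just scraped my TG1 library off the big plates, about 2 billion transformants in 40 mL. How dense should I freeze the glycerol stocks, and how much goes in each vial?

Aim for an OD600 of about 50 to 100 in 2xTY with 2% glucose, your antibiotic and 15 to 20% final glycerol, and freeze 1 mL per vial. At a conservative 5 × 10^8 cells/mL per OD unit, each vial holds 2.5 to 5 × 10^10 cells, or roughly 12 to 25 times your library.

1. Keep the suspension on ice, disperse all clumps, and read the OD on a 1:200 or 1:500 dilution.

2. Add 20 mL of sterile 50% glycerol to your 40 mL, giving about 17% glycerol and 60 vials. If the starting OD is below 75, pellet and resuspend in less medium first, then add half a volume of the glycerol.

3. Mix regularly while dispensing, freeze on dry ice, and store at minus 80 °C, ideally split between two freezers.

4. Thaw one vial and titre it on selective glucose plates. You want at least 2 × 10^10 viable cells per rescue for tenfold coverage, so pool vials if necessary.

Treat each vial as single use, and inoculate the whole thing at an OD600 of 0.05 to 0.1. That means about a litre of medium per vial, so have the flasks ready.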